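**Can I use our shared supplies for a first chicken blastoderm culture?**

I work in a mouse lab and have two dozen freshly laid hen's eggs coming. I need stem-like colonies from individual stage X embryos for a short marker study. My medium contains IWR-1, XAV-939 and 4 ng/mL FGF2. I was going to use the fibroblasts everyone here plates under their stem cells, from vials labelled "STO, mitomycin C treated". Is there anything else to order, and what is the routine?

In FGF2 with WNT inhibitors, the share of chicken embryos that give stem-like colonies depends heavily on the feeder. Trouble arises on primary mouse embryonic fibroblasts, where most cells differentiate and only around one embryo in ten succeeds, even with both inhibitors. Your vials contain STO, the line on which most embryos give colonies. Go ahead with the shared stock and the medium you have.

1. Reserve enough vials for seeding and passaging. They are already inactivated. To replace what you use, grow untreated STO in DMEM with 10% fetal bovine serum, give 10 µg/mL mitomycin C for two hours, wash and freeze.
2. Coat 24-well plates with 0.1% gelatin and plate the feeders the day before you open the eggs.
3. Try a few embryos first, as you would with any untested feeder batch or inhibitor doses.
4. Isolate each area pellucida, break it up by gentle pipetting, and seed one embryo per well.
5. Replace the medium every day. Your FGF2 dose is right, and more can make passaging harder. Do not borrow your colleagues' 2i inhibitors, since each lowers colony formation.
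6. On day two or three, dissociate with Accutase for five to seven minutes and move the cells onto new feeders in 12-well plates.
7. Count the embryos giving flat colonies of cells with large nuclei and obvious nucleoli, and divide by the number plated.
8. Stain for SSEA-1 and measure POUV, SOX2 and NANOG alongside fresh blastoderm. Check that embryoid bodies form all three germ layers.

Collect your marker samples early, because the cultures persist for only several passages, and expect lower pluripotency gene expression than in the embryo. The procedure has not been widely tested across breeds, so your first few wells are the best guide to your own yield.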